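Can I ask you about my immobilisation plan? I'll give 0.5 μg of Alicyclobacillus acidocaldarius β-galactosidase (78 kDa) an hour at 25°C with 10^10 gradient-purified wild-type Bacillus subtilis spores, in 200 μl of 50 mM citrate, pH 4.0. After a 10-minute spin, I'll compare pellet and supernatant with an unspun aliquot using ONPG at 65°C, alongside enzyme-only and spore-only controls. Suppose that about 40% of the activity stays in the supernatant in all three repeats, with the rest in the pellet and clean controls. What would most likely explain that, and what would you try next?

It is tempting to blame a shortage of spore surface, but 0.5 μg is about 4 × 10^12 molecules, or 400 per spore. At roughly 50 nm² each on a few square micrometres, they cover under 1% of it. Saturation would require unusually scarce binding sites.

Your comparison also assumes that bound and free enzyme are equally active, since the unspun aliquot contains both and the supernatant only free enzyme. That error wouldn't cancel, and the fractions would still add up. However, a large effect would make the unspun mixture differ from your enzyme-only control, so agreement there makes it minor.

The likeliest explanation is real but incomplete adsorption, with about 60% partitioning onto spores under these conditions. Next, I would put the supernatant onto fresh spores. If about 60% binds again, the leftover enzyme is competent, and more spores or a modest change in pH or ionic strength should improve capture. If little binds, suspect a non-binding enzyme subpopulation. Alongside that, vary the enzyme dose at a fixed spore number. I expect a roughly constant bound fraction, whereas saturation would give a constant bound amount.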